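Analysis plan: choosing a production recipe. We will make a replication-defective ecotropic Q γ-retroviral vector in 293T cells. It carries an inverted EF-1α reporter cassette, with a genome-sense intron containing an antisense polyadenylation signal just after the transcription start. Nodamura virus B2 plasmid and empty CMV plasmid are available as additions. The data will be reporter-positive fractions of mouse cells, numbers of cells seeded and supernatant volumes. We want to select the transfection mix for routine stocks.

The natural first choice would be to add B2, since this RNA interference suppressor and the transcript-terminating intron each improve inverted cassettes. In this Q system, however, adding B2 on top of the intron reduces titer. Our reference will therefore be the vector alone.

We will compare it with the vector plus B2 plasmid at half the transfer plasmid's mass, and with the vector plus that same mass of empty CMV plasmid. The empty plasmid is needed because the loss could come from either B2 protein or the added DNA. Each condition will have three matched preparations.

Only wells under 25% positive will be analyzed. Transducing units per mL will equal positive fraction × cells seeded ÷ supernatant volume in mL. Dark producers will not be grounds for exclusion, because the intron silences their reporter.

If B2 costs more titer than empty plasmid, we will omit it. If both cost the same, we will also limit other extra DNA, including CMV plasmids. If nothing changes, B2 is unnecessary. Unless B2 exceeds the reference, routine stocks will be made without it.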